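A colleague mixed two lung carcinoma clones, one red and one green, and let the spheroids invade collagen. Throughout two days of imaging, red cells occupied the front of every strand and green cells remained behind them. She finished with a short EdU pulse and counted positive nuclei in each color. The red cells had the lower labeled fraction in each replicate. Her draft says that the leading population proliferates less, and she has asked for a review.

Her reading is reasonable. EdU understates division at the front when cells replicate in the rear and then slip forward during G2. Support for such drift is uneven across labs, so it is worth checking movies for exchanges. Hers show that no green cell entered the red front, which means neither region received the other's divisions.

She should keep her analysis, reporting EdU-positive cells over total cells for each population, with variation across replicates and the customary assumption of comparable S-phase duration. This comparison needs no additional phase markers.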